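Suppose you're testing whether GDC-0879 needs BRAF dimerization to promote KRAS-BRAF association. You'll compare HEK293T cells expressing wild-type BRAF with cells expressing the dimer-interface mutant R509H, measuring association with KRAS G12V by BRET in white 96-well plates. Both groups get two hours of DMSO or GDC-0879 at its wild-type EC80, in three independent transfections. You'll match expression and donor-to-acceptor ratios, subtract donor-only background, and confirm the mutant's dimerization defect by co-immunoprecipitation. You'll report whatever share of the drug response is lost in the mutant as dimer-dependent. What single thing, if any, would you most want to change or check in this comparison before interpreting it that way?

We want the lost response to measure the need for dimerization, so let's see what else could shrink it. Matched expression and donor-to-acceptor ratios deal with the main BRET artifacts, donor-only subtraction handles bleed-through, and co-immunoprecipitation tells us the mutation weakens dimers. R509H might shift basal KRAS association, but each construct has its own DMSO control, so we can see that shift and compare the drug-induced increments.

Now we come to the dose. Both groups get the same concentration, but do they have the same fraction of BRAF occupied? GDC-0879 favors the kinase conformation with the αC helix inward, and dimerization stabilizes that conformation. If drug binding promotes dimerization, thermodynamic linkage means that dimerization also promotes drug binding. R509H could therefore reduce potency even if a drug-bound monomer associates with KRAS perfectly well.

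We can put a scale on that. For a simple hyperbolic response, the EC80 is four times the EC50. A hypothetical fivefold loss of potency would take the mutant from 80% to about 44% of an unchanged maximum. We would call nearly half the response dimer-dependent, although more drug would restore all of it. We don't know the actual shift, and none of our controls would reveal it.

So the single wild-type EC80 leaves a real risk of mistaking weaker drug binding for a dimer requirement. We should replace it with full concentration-response curves for both constructs and compare their plateaus. A right-shifted curve reaching the same plateau would argue that an intact interface affects potency but is dispensable for the full response, whereas a lower plateau would support a dimer contribution. If the mutant never plateaus or stays flat, we should confirm that the drug occupies it in cells before assigning any share to dimerization.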